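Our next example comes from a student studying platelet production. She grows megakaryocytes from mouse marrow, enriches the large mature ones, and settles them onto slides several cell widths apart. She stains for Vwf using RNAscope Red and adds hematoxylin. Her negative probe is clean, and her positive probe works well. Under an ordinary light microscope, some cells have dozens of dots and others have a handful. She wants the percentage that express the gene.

She should go ahead and count in brightfield. She outlines each cell, counts its dots, and sets a cutoff from the negative probe, say one that fewer than 1% of control cells reach. Her answer is the number of cells that pass divided by the number scored, multiplied by 100.

Now, some of you heard marrow, red chromogen and hematoxylin, and became uneasy. If she had sectioned a femur, you would be right. Most cells there have only a thin rim of cytoplasm, and their nuclei form a dark mass that swallows weak signal. Megakaryocytes can then look like the sole source. In that setting, you use the fact that the chromogen fluoresces, and you photograph the same fields through a TRITC or Cy3 filter before accepting any negatives.

But think about what is on her slide. The cells are large, and they do not touch. Even a handful of dots shows clearly in all that cytoplasm. The crowding that causes the trouble is absent, so her ordinary microscope is enough.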